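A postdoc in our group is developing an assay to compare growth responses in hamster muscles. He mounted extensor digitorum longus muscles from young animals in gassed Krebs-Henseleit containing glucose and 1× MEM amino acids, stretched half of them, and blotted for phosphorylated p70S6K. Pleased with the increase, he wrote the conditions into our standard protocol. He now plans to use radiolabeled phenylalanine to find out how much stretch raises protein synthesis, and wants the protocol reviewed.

The main revision is to pilot the assay in high-glucose DMEM and judge it by incorporation. In mouse EDL, supplemented Krebs-Henseleit can support mTOR activation with no detectable gain in synthesis, whereas DMEM supports both. His blot therefore leaves the bath unvalidated. The responsible ingredient is unknown, so one extra supplement may not help. The evidence is limited to one laboratory's mouse work, making these starting conditions for hamsters.

1. Mount muscles in DMEM with 25 mM glucose at 37 °C, gassed with 95% O₂/5% CO₂. Determine optimal length directly, since the mouse setting of about 13.5 mN passive tension may not transfer.
2. Allow 30 minutes of preincubation, and exchange the medium half-hourly throughout.
3. Stretch intermittently by 15% for 90 minutes, leaving controls at optimal length.
4. For the closing 30 minutes, supply DMEM with 10 µCi/mL ³H-phenylalanine and 2.7 mM phenylalanine, counting the 0.4 mM already present. Keep an aliquot.
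5. Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times.
6. Dissolve it in 0.15 M NaOH for one hour at 55 °C. Assay protein, and count both sample and aliquot.
7. Compute A/(B × t), with A as cpm per mg protein, B as medium cpm per nmol phenylalanine, and t as 0.5 hours.
8. Blot parallel DMEM-incubated muscles for p70S6K Thr389 and 4E-BP1 Ser64, reporting total 4E-BP1 separately. Confirm that 150 nM rapamycin abolishes the responses, using rapamycin-treated resting controls.

If stretch increases incorporation, he can size the study from that effect and its variance. If only the blots respond, he should investigate the medium before adding hamsters or declaring their muscle unresponsive.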